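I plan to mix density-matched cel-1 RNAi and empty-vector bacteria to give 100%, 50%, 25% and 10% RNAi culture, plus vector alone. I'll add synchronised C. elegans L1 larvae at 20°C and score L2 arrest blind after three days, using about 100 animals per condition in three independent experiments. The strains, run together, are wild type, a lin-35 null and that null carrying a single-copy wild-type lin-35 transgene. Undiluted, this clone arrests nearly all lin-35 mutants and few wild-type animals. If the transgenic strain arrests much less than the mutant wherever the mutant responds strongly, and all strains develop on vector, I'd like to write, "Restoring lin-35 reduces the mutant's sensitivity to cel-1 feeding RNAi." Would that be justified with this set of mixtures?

The first consideration is whether the mixtures deliver the intended exposure. Matching densities and diluting with vector bacteria keeps the food supply comparable while reducing the double-stranded RNA. The two cultures might grow unequally on the plate, so the percentages are nominal, but the strains run together receive the same mixtures, and the claim does not depend on an absolute dose.

The spacing could also miss the informative range. The mutant's response might collapse by 50%, or remain saturated at 10%. Either would hamper an estimate of the fold change in sensitivity, but the sentence claims only a direction. Undiluted culture is already known to separate mutant from wild type almost completely, so the series includes at least one condition where substantial rescue would be visible.

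Between ingestion and scoring, slow development could be mistaken for arrest. However, three days at 20°C normally takes L1 larvae to about adulthood, far beyond L2, and each strain's development on vector excludes a general growth defect as the explanation. Blind scoring of about 100 animals in three independent experiments is ample for a large difference.

As for attribution, the transgene is tested in the same null, with wild type showing how complete the rescue is. A repetitive array might interfere with RNAi by competing for silencing machinery, but a single-copy insertion removes the basis for that concern. Restoring lin-35 could either weaken the RNAi response or improve tolerance of reduced CEL-1, and arrest cannot distinguish these. Both, however, are reduced sensitivity to cel-1 feeding RNAi, and the wording asserts neither a mechanism nor full rescue.

Given the outcome you describe, the sentence would be justified with this set of mixtures. I recommend proceeding as planned.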